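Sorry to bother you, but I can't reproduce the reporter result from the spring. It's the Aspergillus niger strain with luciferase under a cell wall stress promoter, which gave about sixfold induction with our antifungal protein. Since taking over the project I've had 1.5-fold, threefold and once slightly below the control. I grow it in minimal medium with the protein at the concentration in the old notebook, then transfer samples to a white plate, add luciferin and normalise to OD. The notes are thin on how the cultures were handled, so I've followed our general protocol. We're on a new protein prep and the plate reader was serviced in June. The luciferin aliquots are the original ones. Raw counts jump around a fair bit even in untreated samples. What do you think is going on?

My best bet is that culture handling and sampling differ from the spring. A. niger forms pellets and clumps, so each transfer contains a different amount of fungus, and OD corrects for that poorly. This would explain the noisy untreated counts, which a weaker protein prep alone would not. Culture age matters too, since young germlings usually respond more uniformly than older mycelium.

Try to find out when the protein was added and whether the cultures were shaken. A gene induced by brief treatment can be repressed under continuous exposure, and a dose that is mild in static wells may nearly stop growth from spores in shaken flasks. If your treated cultures look much thinner than controls, lower the dose substantially or add it later.

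I'd remove the transfer step by growing and reading in the same white, clear-bottomed plate. Start with about 10,000 fresh, filtered, counted spores per well in 200 µl, and incubate without shaking at 30 °C until you have short germlings, roughly 10 to 14 hours. Add luciferin to about 0.5 mM, take a baseline, then add protein and read every 10 to 15 minutes for six hours, as a single reading can miss the peak. Use six wells per condition, fill the edge wells with water, and compare each well with its own baseline before comparing with buffer controls.

The next suspect is the new prep, which may contain less active protein or more salt, and salt weakens many antifungal proteins. Test a twofold series from a quarter to four times the notebook dose, alongside any old prep. Too much can also lower the signal, because luciferase needs ATP. Old luciferin comes third, so compare it with fresh. The reader is least likely, but fix the integration time and gain.

On that same plate, include caspofungin or Calcofluor white at a few doses as a positive control. If replicates tighten and induction returns, it was handling. If only the positive control induces, check the prep's concentration, MIC and intact mass. If only fresh luciferin works, replace the aliquots. If nothing induces, revive the strain from the earliest frozen stock.

It's also worth finding the spring raw files, whose timestamps and settings may fill the gaps in the notebook and show how many experiments supported that sixfold figure.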